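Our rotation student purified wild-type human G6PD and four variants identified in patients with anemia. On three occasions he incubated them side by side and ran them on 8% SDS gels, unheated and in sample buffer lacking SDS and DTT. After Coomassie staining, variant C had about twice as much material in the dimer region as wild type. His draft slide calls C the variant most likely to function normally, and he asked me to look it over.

C may instead be severely defective. Active enzyme mostly separates into monomers on this gel, while variants with poor structural NADP+ binding linger as a slower, dysfunctional dimer.

He should split the dimer region into its top, middle and bottom bands and express each, after background subtraction, as a share of all three plus monomer. If C has gained top dimer and lost monomer against his own wild type, the slide should flag it. Other groups report mixed results, so he should verify the call by enzyme activity and gel filtration.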